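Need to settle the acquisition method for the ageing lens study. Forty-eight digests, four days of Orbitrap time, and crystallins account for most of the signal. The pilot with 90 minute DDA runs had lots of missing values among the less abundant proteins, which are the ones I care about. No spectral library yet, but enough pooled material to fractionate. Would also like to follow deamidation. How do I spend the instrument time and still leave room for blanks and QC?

I'd run each digest once by DIA on a 60 minute gradient, with a gas-phase fractionated library from the pool. DIA removes the random precursor selection behind many of your missing values, although crystallins will still limit depth.

Assuming 80 minutes between injections, spend the 96 hours like this:

1. Allow 4 hours for setup and loading tests, starting around 500 ng for nanoflow. Try 400 to 1000 m/z, staggered 16 m/z windows, 30,000 MS2 resolution and 120,000 MS1. Aim for at least six to eight points per peak, narrowing the mass range if necessary, and demultiplex before searching.

2. Spend 8 hours on six pool injections, each covering 100 m/z with staggered 4 m/z windows on the same gradient. Search these against a predicted library in DIA-NN.

3. Run the samples in 64 hours, as six randomised blocks of eight, balanced for age.

4. Give about 9 hours to seven pooled QCs, one at the start and one after each block. Watch identifications and retention times as you go, and aim for median protein CVs below 20%.

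5. Use 3 hours for six short blanks, leaving about 8 for reruns.

For deamidation, run a second search with it variable on asparagine and glutamine. The shift is only 19 mDa from the first carbon-13 isotope peak, so confirm important sites in Skyline using accurate mass, fragments and separate elution. Report each as a fraction of modified plus unmodified signal, remembering that aspartate and isoaspartate forms can give separate peaks. Digestion also causes deamidation, so check that preparation batch isn't confounded with age.

Offline high-pH fractionation gives a deeper library, but costs more time, and many extra peptides won't be detectable in single runs. I'd choose it only if you can run the fractions outside this booking. If the setup runs still miss your key proteins and you can shortlist a few dozen, scheduled PRM is the better use of the time.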